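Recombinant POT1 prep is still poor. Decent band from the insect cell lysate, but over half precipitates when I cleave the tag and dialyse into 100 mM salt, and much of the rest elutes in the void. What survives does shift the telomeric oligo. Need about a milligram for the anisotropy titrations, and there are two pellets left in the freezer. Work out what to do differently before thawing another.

My best bet is that 100 mM salt is too low, especially as POT1 loses its tag at the same time. The survivor binds DNA, so I'll fix the handling before touching expression.

1. I'll test first on leftover tagged protein, or a chip from one frozen pellet, comparing cleaved and uncleaved at 100, 300 and 500 mM NaCl overnight. After a hard spin, a gel of supernatants and pellets will separate a salt problem from a cleavage problem. The best condition gets an analytical sizing run, since soluble could still mean aggregated.
2. If salt is the cause, I'll lyse one pellet in 25 mM HEPES pH 7.5 to 8, 500 mM NaCl, 10% glycerol, 1 mM TCEP and protease inhibitors. I'll skip dialysis, cleave at 4 °C below 1 mg/ml, and run gel filtration in 300 mM salt, or 500 if needed.
3. If cleavage is the cause, the tag stays on. That's usually fine for anisotropy with a tag-only control, though GST dimerises and could distort the affinity.
4. If the tagged protein is already in the void, I'll check A260/A280. Much above 0.7 suggests nucleic acid, calling for a 1 M salt wash on the resin. I'd avoid nuclease, since carryover would eat the probe. A clean ratio points to misfolding, and my fallback is fresh expression with TPP1's POT1-binding region, or the N-terminal OB folds alone if DNA binding is all I need.

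I'll concentrate only to about 1 mg/ml, snap-freeze small aliquots, and dilute into assay buffer just before use, matching the final salt across wells.

I may not need a milligram, either. A twofold series from 1 µM in 20 µl wells uses about 3 µg of a 71 kDa protein, so 200 µg covers dozens of titrations. The second pellet stays frozen until the first gives a monomer peak that shifts the oligo.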